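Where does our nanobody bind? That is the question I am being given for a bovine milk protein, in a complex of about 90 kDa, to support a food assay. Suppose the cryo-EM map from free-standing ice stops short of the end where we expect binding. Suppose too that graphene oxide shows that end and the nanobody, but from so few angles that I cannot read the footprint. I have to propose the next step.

More flat graphene oxide images would mostly repeat the same angles. Before paying for tilted ones, I should ask whether every particle in free-standing ice is really incomplete. Kinesin-binding protein on its own has an intact, widely oriented minority behind its shortened map. But that may not carry over, especially to a complex: the limited evidence for its complex with the KIF1A motor domain shows no clear complex classes in unsupported ice.

So I'll search, and insist on seeing the nanobody. I'll retrieve the unfiltered stack, discard the leading shortened classes and give the rest another 2D run with extra classes. Comparing against graphene oxide, I'll keep even the smallest well-resolved classes that show the entire assembly.

If these offer fresh angles, I'll refine them together with the intact supported complexes. Success means that the worst direction sharpens while the binding end keeps its density.

Tilting remains a real option at 90 kDa, despite the weaker signal. My proposal is to reclassify this week, then run a short 30–35° collection if the angles are still lacking.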